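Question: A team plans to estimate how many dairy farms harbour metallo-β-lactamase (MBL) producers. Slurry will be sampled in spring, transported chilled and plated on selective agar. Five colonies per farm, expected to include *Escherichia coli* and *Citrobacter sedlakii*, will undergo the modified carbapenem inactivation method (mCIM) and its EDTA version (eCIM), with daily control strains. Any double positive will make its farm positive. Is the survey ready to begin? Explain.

Model answer: The classification rests on a single kind of assay, in which abundant live cells are exposed to a supposedly selective inhibitor. Abundance lets a minor side activity pass for a major one. The inhibitor also reaches the whole organism, so lost activity need not mean that its intended target was present.

The mCIM uses about 500 times the cell density of broth microdilution. At that loading, meropenem-susceptible *C. sedlakii* carrying only the chromosomal serine β-lactamase SED-1 can inactivate the disk. It can also be eCIM positive, possibly because EDTA and meropenem together suppress the cells. Growth on selective agar does not establish resistance, so such colonies would inflate the farm count by an unknown amount.

The survey therefore needs a confirmation stage. Store every double positive, measure carbapenem and ceftazidime-avibactam MICs, and run carbapenemase PCR. Count resistant isolates with an MBL gene as confirmed. Do not simply score the rest negative, because producers of the MBL IMP-27 can escape PCR and remain susceptible to ertapenem and ceftazidime-avibactam. Retest them by mCIM with imipenem and imipenem-relebactam disks, including serine and MBL controls, and take zone recovery with relebactam as support for a serine enzyme. Sequence those still unexplained, and list their farms as unresolved in the meantime.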